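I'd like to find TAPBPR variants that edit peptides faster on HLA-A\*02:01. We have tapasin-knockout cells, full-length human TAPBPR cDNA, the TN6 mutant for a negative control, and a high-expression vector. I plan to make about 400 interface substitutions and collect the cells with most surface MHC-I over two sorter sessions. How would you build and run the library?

Start with your negative control, which is a modestly altered protein that you will make in great excess. Disabling a protein often leaves it some capacity, and extreme conditions can turn that into a substantial response. People treat fibroblasts carrying large T protein as lacking the damage regulator p53, yet sustained DNA damage still switches on its targets, probably because p53 was only held in check.

For you, overexpression supplies the push. If a mutant that cannot edit still brightens cells, so can defective library members, and your sort would collect variants for the wrong ability.

That is a real problem with native TAPBPR. TN6 doesn't bind folded MHC-I, but at full length it rescues roughly as wild type does, probably by chaperoning newly made molecules in the ER and Golgi. Build the library with the luminal domain fused to the HLA-G transmembrane domain. That chimera travels to the surface, and TN6 abolishes its rescue.

Before sorting, compare wild type, TN6 and empty vector in both formats, and proceed only if chimeric TN6 sits near vector. Then sort for high MHC-I, and confirm your hits by measuring fluorescent peptide loading with purified ectodomains.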